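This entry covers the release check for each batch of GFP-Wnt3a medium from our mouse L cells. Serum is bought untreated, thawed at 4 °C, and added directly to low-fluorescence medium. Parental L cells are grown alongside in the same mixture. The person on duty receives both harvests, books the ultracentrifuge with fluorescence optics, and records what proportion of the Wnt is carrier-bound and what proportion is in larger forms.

Serum that has been inactivated at 56 °C forms less Wnt3a–afamin complex, leaving a weak 7 S peak and mostly large assemblies. Our serum goes from a cold thaw straight into the medium, so that problem does not arise. Run the ordinary check, with no heating comparison or added afamin.

1. Load the harvests without detergent or concentration, because either can change how Wnt assembles.
2. Collect fluorescence scans at 42,000 rpm and 20 °C. Fixed conditions keep batches comparable.
3. Measure the medium's viscosity η and density ρ, because both affect sedimentation.
4. Fit a c(s) distribution and apply s20,w = s × (η/ηw) × (1 − v̄ρw)/(1 − v̄ρ), where v̄ is partial specific volume and w denotes water at 20 °C. This puts the peaks on a standard scale.
5. Compare with the parental medium. A shared peak at 4.2 S is albumin-associated background and must not be counted as Wnt monomer, which should be negligible.
6. Assign the afamin complex near 7.0 S, the probable trimer near 9.6 S, and larger assemblies beyond it. Give no masses for the larger peaks, because they move on dilution and may contain serum components.
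7. Divide each region's area by the total Wnt area, because height understates broad peaks. Expect roughly a third in the afamin complex and about half in high-molecular-weight forms. These are loose guides, so also consult earlier records for the serum lot.
8. Record the fractions and release the batch if they are in its usual range. A substantial share of large assemblies is normal with intact afamin, and they appear to retain activity, so their presence is no reason for rejection.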